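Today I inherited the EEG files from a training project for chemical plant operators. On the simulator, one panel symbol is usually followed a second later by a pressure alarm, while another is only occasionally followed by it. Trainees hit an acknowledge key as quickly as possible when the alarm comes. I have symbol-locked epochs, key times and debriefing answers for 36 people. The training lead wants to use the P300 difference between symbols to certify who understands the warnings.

What would a low score mean? A trainee could understand the warning perfectly and still wait for the alarm before getting ready. If the P300 grows only when the warning is put to use, averaging would fail that person for being cautious. I need to pull symbol and speed apart in both directions.

I'll start by joining each correctly acknowledged alarm's response time to the preceding symbol. Early and late training stay separate, as do trainees who could and couldn't state the rule. My main measure is mean parieto-occipital voltage at 300–600 ms, with the central contingent negative variation at 600–900 ms to index preparation. Neither overlaps the alarm.

First I hold speed fixed. Each weak-warning trial gets an unused strong-warning partner from the same trainee, within 5 ms in response time and as close in the session as possible. I average strong minus weak, then redo it allowing 10 and 15 ms.

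Then I hold the symbol fixed. I cut each trainee's strong-warning trials into thirds by response time, pair the fastest third with the slowest, and average fast minus slow. Trainees who missed the rule serve as my control for plain alertness.

I'll plot both against the raw difference, bootstrap by trainee, and search outside my windows with cluster-based permutation tests. I must also confirm that the response times overlap, that little imbalance remains, and that people ignoring the warnings aren't supplying most pairs. Any pairs borrowed across trainees get dropped in a rerun.

If matching erases the effect and the speed split reproduces it, I'll tell the lead that the signal appears to track use of warnings, and recommend a forced-choice test for certification. I couldn't rule out a faint knowledge signal or claim causation. Persistence at every tolerance would support sensitivity beyond speed, though so few alarms follow weak warnings that personal scores may still be unreliable. Research on this is thin and inconsistent, so I have to check it on our simulator.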